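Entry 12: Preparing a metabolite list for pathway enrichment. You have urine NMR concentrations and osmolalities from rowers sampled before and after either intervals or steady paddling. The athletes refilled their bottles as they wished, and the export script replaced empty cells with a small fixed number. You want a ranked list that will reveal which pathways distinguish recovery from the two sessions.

Likely trouble: Enrichment inherits any bias in the ranking. If interval rowers produce urine three times as dilute, dividing by osmolality makes every constant value look tripled. Background signals and filled cells can then push a pathway to the top.

Remedy: Screen the undivided values first.

1. Restore the empty cells and treat nondetects as censored.
2. Review fits in the weakest urine, and tally results below the quantification limit by session and time. Flag occasional low readings. Drop widely unreliable metabolites, or confine them to measurable comparisons.
3. Graph concentration against osmolality on log axes, overall and within groups. Slopes near one justify division. Set aside compounds with a narrow range and a slope near zero, recording why. No cutoff has been validated, so weigh slope uncertainty and assay precision.
4. Rank the survivors by modeling log(concentration/osmolality), and use only those metabolites as the enrichment background.

Verification: Revisit any pathway whose members follow 1/osmolality over time. If you have complete timed collections, compare concentration × volume over matching intervals. Spot samples cannot supply that confirmation.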